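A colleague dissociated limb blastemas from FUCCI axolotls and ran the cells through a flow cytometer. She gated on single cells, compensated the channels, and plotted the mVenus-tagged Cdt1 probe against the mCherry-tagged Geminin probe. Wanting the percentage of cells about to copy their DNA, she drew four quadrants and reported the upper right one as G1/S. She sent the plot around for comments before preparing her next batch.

That quadrant can also hold G2/M cells, because the axolotl Cdt1 probe reappears before division. Call it "G1/S or G2/M" for now. Next time, give EdU until harvest and fixation, for longer than G2 plus M but too briefly for labeled daughters to reach G1/S. Within the quadrant, labeled cells are G2/M, while unlabeled cells have yet to replicate and are G1/S. Multiply the quadrant's percentage by its unlabeled share. Experience varies between labs, so confirm both windows by following live blastema cells through a cycle.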